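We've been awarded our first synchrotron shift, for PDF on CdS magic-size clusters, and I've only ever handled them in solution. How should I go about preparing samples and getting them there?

Take them as dry powders in 1 mm polyimide capillaries, preferably made with phenylacetate ligands. Oleate-capped clusters can partly become ordinary dots during washing, biasing the PDF toward larger particles. Wash out excess ligand and precursor, avoiding alcohols, which can isomerize the clusters, and dry quickly under vacuum. Allow 20 to 30 mg per sample, pack 10 to 20 mm lengths in duplicate, ideally in a glovebox, and seal with epoxy. Rehearse now, since waxy samples pack badly.

Bring empty capillaries and free ligand for backgrounds. If drying changes the absorption spectrum, use a concentrated solution with a matching solvent blank.

Ask your beamline contact early about holders, cadmium safety paperwork and shipping, and send samples through your safety office, bagged under nitrogen with desiccant. Control the temperature, since even in powder, cold can favor the 311 nm isomer and warmth the 322 nm one. Ligand and temperature effects vary between labs, so check the UV-vis for shifts or new redder absorption after washing and before and after the trip, including on a spare that traveled.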